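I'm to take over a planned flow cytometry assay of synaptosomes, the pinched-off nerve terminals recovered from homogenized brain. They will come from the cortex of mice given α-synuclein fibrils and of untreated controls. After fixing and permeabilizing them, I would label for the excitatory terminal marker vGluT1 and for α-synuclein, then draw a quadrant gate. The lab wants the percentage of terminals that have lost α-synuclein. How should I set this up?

A quadrant gate turns brightness into yes or no, so modest dimming could move a large crowd of events across the line. Antibody choice could matter too. In sections of mouse basolateral amygdala a month after striatal fibril injection, Syn1 detects α-synuclein in about a quarter of vGluT1 terminals and Syn9027 in about three quarters, though both dim by roughly a third. I can't assume cortical synaptosomes do the same. If they do, my answer would depend heavily on which vial I opened.

So I'll split a few treated and control preparations between those two antibodies, which bind well-separated sites, and run them together with negative controls, ideally knockout synaptosomes. I'll select events by vGluT1, subtract background, and divide each α-synuclein value by that antibody's untreated mean. Then I'll slide a common gate through several positions above background.

Agreement throughout lets me continue with one antibody. A gap that closes with matched gates means I report intensity. If it survives, I'll keep both and give intensity and percent positive for each.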